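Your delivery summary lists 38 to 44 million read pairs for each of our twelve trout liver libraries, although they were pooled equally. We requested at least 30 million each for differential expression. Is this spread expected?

Yes, that spread is expected, and it indicates a well-balanced pool. A range of 38 to 44 million is only about 7% either side of the midpoint. Small differences in quantification, pipetting and clustering efficiency routinely produce variation of 10 to 20% in equimolar pools. All twelve libraries comfortably exceed your 30 million target, so these counts give no reason for more sequencing.

Use all the reads, without downsampling. DESeq2 and edgeR both account for library size, provided you supply raw counts, or Salmon estimates imported through tximport, rather than TPMs.

As you start the analysis, run FastQC and MultiQC, compare mapping rates, and check on a PCA plot that the samples group sensibly. Trout retain many similar gene copies from the salmonid genome duplication, so Salmon is a good choice for quantification because it apportions ambiguous reads that simple counting would discard.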